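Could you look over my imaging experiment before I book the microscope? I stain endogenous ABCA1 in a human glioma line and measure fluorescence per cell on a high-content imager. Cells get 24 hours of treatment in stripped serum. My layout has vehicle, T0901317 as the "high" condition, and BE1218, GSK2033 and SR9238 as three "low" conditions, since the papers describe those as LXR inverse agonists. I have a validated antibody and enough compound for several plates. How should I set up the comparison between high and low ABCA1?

Use your first plates to find out which conditions really are low. Related LXR ligands can favour different coregulator complexes, whatever their published label. BE1218 can partially induce an astrocytoma ABCA1 reporter that GSK2033 and SR9238 suppress, so averaging your three could cancel real effects. Imaging is just as exposed to this as a reporter is.

1. Run a dilution series of each ligand in your line and medium for 24 hours, starting at or below 1 µM. Put vehicle and a T0901317 curve on every plate, and repeat with independent cultures.

2. Average the fluorescence per cell within each well. Calculate 100 × (compound − vehicle)/(T0901317 maximum − vehicle), keeping the sign. Confirm that vehicle staining exceeds background enough to reveal a decrease.

3. Call plateaus near 100 full agonism, lower positive plateaus partial agonism, and negative responses suppression. Build your groups from the values at the concentration you will use, and leave differences within replicate error unranked.

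4. Seek support from SRC1 coactivator recruitment to each isoform by TR-FRET. LXRβ potency is the better guide to ABCA1 potency, but take efficacy from the cells, since full recruitment can accompany partial induction. Corepressor assays alone cannot settle direction, because SR9238 displaces corepressors while suppressing transcription.

5. Retest non-recruiters against 3 µM 24-hydroxycholesterol to look for antagonism.

6. Check ABCA1 mRNA and viability at your working concentration.

Describe anything below vehicle as a suppressor, since it may be blocking endogenous sterols even in stripped serum. Before crediting LXR, remember that T0901317 also activates PXR, and GSK2033 reportedly activates PXR, FXR and RXR.

Pencil BE1218 in as an intermediate inducer. The evidence for that is limited to tumour lines and conflicts with earlier reports, so let your plates decide, and recheck before extending the result to primary cells or animals.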